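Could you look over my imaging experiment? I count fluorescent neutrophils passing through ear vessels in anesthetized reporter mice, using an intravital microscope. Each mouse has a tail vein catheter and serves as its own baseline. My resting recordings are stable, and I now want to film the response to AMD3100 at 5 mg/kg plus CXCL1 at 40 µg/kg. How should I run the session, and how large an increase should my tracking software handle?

Deliver AMD3100, flush the catheter, and wait 20 minutes before giving CXCL1. A shared bolus would simplify your movie, but it can quickly kill even wild-type mice, while spaced dosing has been tolerated. Allow for roughly 10 to 14 times baseline in blood, an approximately additive response reaching at most about double either agent's.

Evidence is slim and varies among labs, so try this sequence in a few mice under your anesthetic first. Agree on humane endpoints, monitor them continuously, and stop if they deteriorate.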